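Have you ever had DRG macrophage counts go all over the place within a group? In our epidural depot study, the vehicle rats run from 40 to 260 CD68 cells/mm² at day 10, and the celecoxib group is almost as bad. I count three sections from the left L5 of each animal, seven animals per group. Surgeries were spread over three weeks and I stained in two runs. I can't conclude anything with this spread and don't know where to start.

A sixfold spread can happen with DRG CD68 counts, and my first suspect is staining and sampling, followed by real differences in depot placement. Start by plotting every section's count by animal, marked by staining run and surgery date. That costs an afternoon and should tell you which problem you have.

If the high animals share a staining run, restain spare sections from all fourteen together, with one antibody dilution, identical development and imaging settings, and spleen as a positive control. CD68 is granular, so small threshold changes can turn one cell into several. Count only profiles with a nucleus, ideally with Iba1 to outline the cell. A blinded recount of ten images will show whether your own criteria drift.

If sections from the same rat disagree widely, three is too few. Take six to eight, evenly spaced through the ganglion from a random start, and measure only the neuron-rich area, excluding capsule and fibre tracts. Divide total cells by total area to get one value per rat.

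If sections agree but rats differ within a run, the variation is probably real. A trend with surgery date suggests changing technique or depot preparation. Otherwise, check your records for depot position, bleeding, dural puncture and wound trouble, and confirm that you collected L5. ATF3 on adjacent sections is especially useful, because more positive neurons in the high rats than the low ones point to root injury or compression. If ATF3 is similar in both, even if raised, consider a reaction to the depot material, particularly collagen, which can recruit macrophages to nearby ganglia. A surgery-only group next time would test that. Abundant neutrophils on H&E would suggest infection.

Analyse log-transformed densities with staining run as a factor, provided both groups appear in each run, and don't drop rats just for being high. If the spread survives restaining, report the effect with its confidence interval and treat this as a pilot, since seven per group will detect only a large difference. Size the next study from that variance, balance treatments within each surgery day, and record depot position at dissection.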